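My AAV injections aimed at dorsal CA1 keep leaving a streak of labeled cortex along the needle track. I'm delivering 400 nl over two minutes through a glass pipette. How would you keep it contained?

Most likely the virus is refluxing up the track, because 200 nl/min is faster than the tissue can absorb it. I'd drop to 100 to 150 nl at 30 to 50 nl/min, leave the pipette in place for ten minutes, then withdraw over two to three minutes. If you need more coverage, use two small injections about 0.5 mm apart.

Next, check the pipette. A long, slender taper with a 15 to 25 µm tip, ideally beveled, leaves a narrower escape route. Nick the dura so you enter without dimpling. Virus on the outside can also label cortex on the way down, so rinse the tip with sterile saline after loading and make sure it isn't dripping.

Your existing sections can help distinguish these from a depth problem. Labeling that widens toward the injection site suggests reflux, while a thin, even streak suggests a coated or leaking tip. Spread along the corpus callosum with weak CA1 labeling suggests you're shallow. In adult mice, aim roughly 1.2 to 1.4 mm below dura, and check with dye before committing more virus.

If the streak persists, dilute the virus three- to fivefold, or use a CA1-selective Cre line with a Cre-dependent construct. A few cortical cells are common, and matter mainly if your manipulation or readout would include them.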